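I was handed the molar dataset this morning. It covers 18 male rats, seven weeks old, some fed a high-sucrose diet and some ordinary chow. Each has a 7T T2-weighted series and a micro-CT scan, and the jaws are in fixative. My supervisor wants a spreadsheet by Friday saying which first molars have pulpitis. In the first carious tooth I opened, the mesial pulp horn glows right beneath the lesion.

Before I call that edema, I need to see the chow-fed animals. Sound horns are almost always bright at this age, and moderate caries looks much the same despite sparse inflammation. Scoring the glow would make nearly every healthy tooth positive.

I'll stage lesion depth on micro-CT, map the usual bright area in sound teeth, and follow each pulp through neighboring slices. My spreadsheet needs three categories. Brightness limited to the horn is indistinguishable from normal. Brightness reaching further into the coronal pulp suggests spreading inflammation. A dark patch at an exposure suggests severe inflammation.

Could intensity rescue the early cases? I shouldn't expect so, because the area widens without a detectable rise in its peak. I'll still divide the local pulp maximum by the same-slice deep masseter maximum to document dark patches, provided T2 maps show stable muscle.

These categories have no established accuracy, so I'll check that held-out sound teeth score negative and request CD43 and CD68 staining. Only those sections can settle early pulpitis.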